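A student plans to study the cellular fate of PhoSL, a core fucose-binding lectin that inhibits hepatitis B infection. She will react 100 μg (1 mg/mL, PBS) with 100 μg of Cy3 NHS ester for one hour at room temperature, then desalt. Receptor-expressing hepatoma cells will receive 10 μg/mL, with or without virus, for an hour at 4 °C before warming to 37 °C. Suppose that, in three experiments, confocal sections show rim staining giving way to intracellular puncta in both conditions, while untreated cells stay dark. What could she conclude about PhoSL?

She could conclude that PhoSL binds the surface of these cells and is internalised on warming, with or without virus. Endocytosis is largely halted at 4 °C, so the rim represents surface binding, and the later puncta fit uptake into endosomes. Dark untreated cells exclude autofluorescence.

Could Cy3 have spoiled the lectin by blocking its sugar-binding site? That would cause weak or absent staining, whereas this conjugate coats cold cells in all three experiments, after desalting to remove free dye. Any molecules inactivated by labelling would mostly go unseen. A change in antiviral potency would also leave the conclusion intact, since she is following where the lectin goes, and it enters even when virus is absent.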